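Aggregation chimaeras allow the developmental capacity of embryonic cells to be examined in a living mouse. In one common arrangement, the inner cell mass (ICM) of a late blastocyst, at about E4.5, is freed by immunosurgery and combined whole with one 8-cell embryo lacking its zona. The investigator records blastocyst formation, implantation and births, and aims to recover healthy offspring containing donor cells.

The late ICM has two faces, and its primitive endoderm face must be the one touching the host. Presenting the epiblast seems natural, but the endoderm then remains outside and occupies territory that host trophectoderm should cover. The resulting blastocysts can implant but do not reach term, so neither a cavity nor an implantation site establishes success.

Use donors with a live endoderm reporter such as Pdgfra-H2B-GFP. Place the partners separately in M2 containing 300 µg/ml phytohaemagglutinin, rotate the fluorescent layer towards the blastomeres, and bring them into contact. Rinse in M2, place in KSOM under oil, and confirm their position. Transfer to day-one pseudopregnant oviducts after about 24 hours, or score at 48 hours. Surface reporter signal marks failure, while continuous CDX2-positive trophectoderm around all donor cells confirms enclosure.

Orienting by morphology alone is untested, so without a reporter consider E3.5 ICMs, which need no orienting. The evidence concerns donors cultured for a day from E3.5. Check freshly flushed E4.5 material in a stained pilot before relying on it.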